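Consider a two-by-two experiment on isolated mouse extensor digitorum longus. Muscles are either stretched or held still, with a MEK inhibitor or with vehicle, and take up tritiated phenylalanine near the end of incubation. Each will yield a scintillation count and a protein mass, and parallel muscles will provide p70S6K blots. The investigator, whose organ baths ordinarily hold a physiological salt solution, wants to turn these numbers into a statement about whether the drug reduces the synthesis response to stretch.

Begin with the origin of the counts. A muscle incorporating phenylalanine at rate R, in nmol per mg protein per hour, accumulates R × t nmol per mg in t hours. Abundant external phenylalanine brings the precursor pool close to the medium's specific activity, B cpm per nmol. Protein radioactivity, in cpm per mg, is then A = R × B × t, giving

R = A/(B × t).

The stretch response is Δ = R(stretched) − R(resting). Since a drug may shift the baseline, each treatment needs its own resting group, and the quantity sought is

I = Δ(drug) − Δ(vehicle).

Complete blockade gives I = −Δ(vehicle). It follows that if the bath holds Δ(vehicle) near zero, a perfect inhibitor and an inert compound give the same answer.

Krebs-Henseleit buffer can do just that, even fortified with glucose and 1× MEM amino acids. Stretch still drives p70S6K phosphorylation there, but phosphorylation reports an upstream signal and appears nowhere in the equation for R. No blot can establish that Δ is positive. High-glucose DMEM supports increases in both signal and synthesis, which leads to this procedure.

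1. Rest all muscles at optimal length for 30 minutes in DMEM with 25 mM glucose, at 37 °C under 95% O₂/5% CO₂. Refresh it at 30-minute intervals, maintaining drug or vehicle.
2. Give the stretch groups 90 minutes of intermittent 15% lengthening.
3. Include 2.7 mM total phenylalanine and 10 µCi/mL tracer from minute 60, making t = 0.5. Count this medium to obtain B.
4. Obtain A after three ice-cold PBS rinses, homogenization in 10% trichloroacetic acid, at least five pellet washes, and an hour in 0.15 M NaOH at 55 °C.
5. Estimate I as the drug-by-stretch interaction, and run the blots in DMEM as well.

The medium requirement is empirical and rests on few data, so establish that Δ(vehicle) exceeds zero before starting the drug groups.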